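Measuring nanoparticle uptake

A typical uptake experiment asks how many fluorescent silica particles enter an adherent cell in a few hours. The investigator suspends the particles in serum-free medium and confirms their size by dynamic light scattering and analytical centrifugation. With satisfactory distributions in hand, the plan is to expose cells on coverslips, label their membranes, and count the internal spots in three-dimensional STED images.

The absence of serum is the weak point in this plan. Both sizing techniques describe the suspension, whereas silica can agglomerate at the cell surface, forming micrometre-sized deposits that survive washing. These overload the detector at settings suited to single particles, and gentler excitation makes single particles invisible. The deposits also lack the intensity minima needed for segmentation.

Expose cells instead to particles freshly diluted in medium containing 10% fetal bovine serum. Begin near 9 × 10¹⁰ particles/mL, since higher doses may agglomerate even with serum. After five hours at 37 °C, wash twice and fix.

Judge dispersion on a pilot coverslip of exposed cells, lowering the dose if large clumps remain. This check is needed for each cell type and particle coating, because the supporting evidence is narrow. Once spots are discrete, deconvolve whole-cell stacks, threshold by Otsu's method, separate by watershed, and count objects fully enclosed by the membrane outline. The result describes uptake with serum, and each object may contain more than one particle.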